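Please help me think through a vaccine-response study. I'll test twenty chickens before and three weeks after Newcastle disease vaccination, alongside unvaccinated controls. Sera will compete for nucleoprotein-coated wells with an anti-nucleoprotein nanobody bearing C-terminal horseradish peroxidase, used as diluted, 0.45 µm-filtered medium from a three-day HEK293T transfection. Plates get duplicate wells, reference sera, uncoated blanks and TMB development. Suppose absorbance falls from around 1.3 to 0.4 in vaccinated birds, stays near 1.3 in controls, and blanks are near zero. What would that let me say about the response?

Colour develops when the nanobody-peroxidase fusion binds the coated nucleoprotein, and it falls when serum antibodies occupy or obstruct that site. A drop from 1.3 to 0.4 is about 70% inhibition.

Peroxidase is roughly three times the size of a nanobody, so it is reasonable to ask whether attaching it spoils binding. If it did, however, wells would be pale with every serum. Your prevaccination and control sera give 1.3 while uncoated blanks are near zero, which shows that the probe binds the coating and carries active enzyme. This fits the structure, since a nanobody's C terminus lies at the opposite end from its binding loops. Any modest loss of affinity would be shared by all wells and could not produce a fall confined to vaccinated birds after vaccination.

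The paired samples show that the blocking activity appeared during those three weeks, which is the expected timescale for an antibody response. The unchanged controls argue against age, background exposure or assay drift as the cause, and the reference sera let you compare plates.

You could say that vaccination induced a clear serum antibody response to Newcastle disease nucleoprotein by three weeks, with about 70% inhibition of probe binding and essentially none in controls. Report each bird's paired values and describe the result as anti-nucleoprotein seroconversion, since the assay measures binding to an internal protein rather than neutralization.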